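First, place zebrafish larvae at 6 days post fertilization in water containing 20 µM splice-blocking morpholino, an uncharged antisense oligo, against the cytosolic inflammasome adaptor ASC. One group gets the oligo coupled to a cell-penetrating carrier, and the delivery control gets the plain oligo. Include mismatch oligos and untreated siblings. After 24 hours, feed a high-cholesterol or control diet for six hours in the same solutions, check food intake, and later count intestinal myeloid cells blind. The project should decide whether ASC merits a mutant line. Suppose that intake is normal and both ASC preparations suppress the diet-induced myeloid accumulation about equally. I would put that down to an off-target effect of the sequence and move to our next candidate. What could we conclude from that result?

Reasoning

Equal suppression would point away from ASC only if the plain oligo never reached the relevant cells. Morpholinos cross membranes poorly, so that is a fair assumption for larval skin. But at six days the mouth and gut are open, and the larvae swallow the surrounding water. For 24 hours, and again during feeding, we would be delivering 20 µM oligo directly to the intestinal lining.

Larval enterocytes, particularly in the mid-intestine, take up luminal macromolecules avidly by endocytosis, and morpholinos resist digestive enzymes. Much of the oligo would stay trapped in vesicles, but if just one percent of the bath concentration reached the cytosol and nucleus, that would be 200 nM, plausibly enough to alter splicing. These are also the cells that first meet dietary cholesterol and could use ASC to summon myeloid cells. Our delivery control therefore risks being a second knockdown, and if both preparations remove enough ASC, the carrier would add nothing visible.

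An off-target effect remains possible, but binding the wrong RNA also requires entry into cells, so it explains the plain oligo's activity no better than binding the right one. An effect in the lumen, perhaps on microbes or cholesterol absorption, would need no entry, though a general effect of the chemistry should appear with the mismatch oligos too. Reduced feeding is excluded by the normal intake, and carrier toxicity cannot explain suppression without a carrier.

We could not conclude that the effect is off target, and we should keep ASC as a candidate. If the mismatch oligos are inactive, local knockdown by both preparations is the likelier reading, though far from proven. Before deciding, we should check ASC splicing by RT-PCR in dissected intestines from every group, since whole larvae could dilute a change confined to the gut. Missplicing with both preparations, alongside inactive mismatches, would justify making the mutant line, while intact splicing and transcript levels despite suppression would give us real grounds to move on.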